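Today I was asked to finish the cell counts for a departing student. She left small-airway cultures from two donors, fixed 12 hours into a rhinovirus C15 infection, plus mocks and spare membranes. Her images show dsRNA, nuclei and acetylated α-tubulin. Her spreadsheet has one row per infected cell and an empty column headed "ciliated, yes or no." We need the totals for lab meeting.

That column needs to become two. An infected ciliated cell can already lack apical tubulin yet remain FOXJ1-positive, so her images could give me false "no" entries. I'll restain the spares with FOXJ1 added, enter "yes" for positive nuclei, and log the state of the cilia next to that. Other groups don't all find this, so I'll see whether bare FOXJ1-positive cells are more frequent among infected cells than in neighbors and mocks, as damage would predict. I'll also make sure that infected cells with tufts keep their FOXJ1.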